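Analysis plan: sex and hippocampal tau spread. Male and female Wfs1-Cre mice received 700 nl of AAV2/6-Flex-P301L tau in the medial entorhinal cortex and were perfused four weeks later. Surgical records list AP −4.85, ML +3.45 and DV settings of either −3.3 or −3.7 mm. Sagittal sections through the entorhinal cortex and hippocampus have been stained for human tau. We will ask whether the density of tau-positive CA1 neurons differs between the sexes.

We will compare the sexes within dorsal and ventral placements separately, without pooling. Wfs1-Cre alone does not restrict spread to CA1: DV −3.3 mm favors CA1, whereas −3.7 mm gives dentate spread with weaker CA1 labeling. Uneven placement could therefore mimic a sex difference. A scorer blind to hippocampal staining will classify each injection by its center and ventral extent. For each mouse, we will also report CA1 minus dentate tau-positive cell density, predicting positive values dorsally and, tentatively, negative values ventrally. Because supporting evidence is limited, we will check that direction in our own animals.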